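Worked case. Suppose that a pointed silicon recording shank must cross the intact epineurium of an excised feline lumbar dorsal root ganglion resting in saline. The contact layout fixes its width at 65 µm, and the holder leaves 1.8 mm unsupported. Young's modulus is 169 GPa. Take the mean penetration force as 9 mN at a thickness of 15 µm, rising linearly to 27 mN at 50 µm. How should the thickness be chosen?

Begin by asking what holds each end. The base is clamped, whereas the tip meets a domed body that is free to shift. Restraint that depends on a chance grip will be present in some loadings and missing in others, and a member that must work every time has to survive without it.

Here the point probably skids on the sheath or rolls the ganglion aside. The customary effective length factor, K = 0.7, allows for neither. It can overstate the buckling load by (2/0.7)², or about eight, and so recommend half the thickness needed. Even a severalfold margin on that basis leaves shanks that buckle.

The proper baseline is therefore the fixed-free column, with K = 2. For force F, length L, modulus E and width w, the minimum thickness is

t = [12F(KL)²/(π²Ew)]^(1/3).

A first guess of 9 mN gives about 23.5 µm. A shank that thick needs roughly 13 mN to enter, which raises the answer to nearly 27 µm. Further rounds settle near 28 µm and 16 mN.

The margin comes next, since the forces are averages, fabrication is imperfect, and performance right at this limit is untested. Choosing a factor of two in load leads to about 40 µm, which carries roughly 45 mN against a penetration force of 22 mN. If that section would do too much damage, shorten the shank or stiffen a thinner one with a rib, and repeat the calculation with K still equal to 2.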